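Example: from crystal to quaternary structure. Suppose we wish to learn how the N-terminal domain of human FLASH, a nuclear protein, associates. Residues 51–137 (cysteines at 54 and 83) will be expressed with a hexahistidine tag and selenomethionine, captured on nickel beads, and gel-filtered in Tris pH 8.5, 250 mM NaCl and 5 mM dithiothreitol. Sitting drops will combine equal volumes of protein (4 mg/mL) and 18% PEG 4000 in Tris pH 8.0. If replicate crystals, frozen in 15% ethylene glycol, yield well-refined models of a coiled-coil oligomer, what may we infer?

Let's compare our crystal with the nucleus, starting with redox conditions. Mixing the drop halves the dithiothreitol to 2.5 mM, against roughly 0.4 mM protein cysteine. We start well protected, but dithiothreitol oxidizes over hours to days at this pH, so a late disulfide is possible, and replicate crystals would share it.

Could that manufacture our oligomer? We would need one or two cysteines to impose an association the chains otherwise lack. Yet a coiled coil is held by hydrophobic packing repeated over many helical turns, and our protein was gel-filtered under reducing conditions. Any disulfide would more likely fasten chains that were already paired. We can also inspect residues 54 and 83, wherever ordered, for linking density, so we have little reason to blame oxidation.

Next, concentration and lattice packing favor contacts that may vanish in solution. We can distinguish a long, heptad-based interface from small packing patches. We should be careful using gel filtration to count chains, though: a rod elutes earlier than a globular standard of equal mass, so calibration does not cancel shape.

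We may infer that residues 51–137 self-associate as a coiled coil, with the chain number, orientation and register defined by the extensive interface in our models, including symmetry mates. That is very likely the domain's natural association. Light scattering under reducing conditions would confirm the solution stoichiometry, while full-length FLASH with its nuclear partners may build larger assemblies.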